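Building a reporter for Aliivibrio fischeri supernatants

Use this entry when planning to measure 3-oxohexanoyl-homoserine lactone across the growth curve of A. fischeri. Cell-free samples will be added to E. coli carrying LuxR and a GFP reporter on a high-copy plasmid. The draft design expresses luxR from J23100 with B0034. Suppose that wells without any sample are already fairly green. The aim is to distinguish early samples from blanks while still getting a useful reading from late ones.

Start by giving luxR the weak B0033 ribosome-binding site. Strong translation looks like insurance for full induction, but a plentiful activator can switch on its target unprompted.

1. Change only that site, preserving the ATG and GFP translation, so that any difference can be traced to the activator. For strongly expressed BjaR in E. coli, this exchange reduces leak about tenfold and raises output about fourfold. Those gains are unproven for LuxR, so do not budget for brighter cells.

2. Read fluorescence and optical density without inducer, at the level expected in early samples, and at saturation. The middle dose matters because weaker translation costs sensitivity. BjaR needs about four times as much inducer for half its full response.

3. Run the B0034 parent, a luxR knockout and reporter-free cells in parallel. If the knockout still glows above the reporter-free cells, repair that portion of the leak elsewhere, beginning with the reporter promoter.

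4. Adopt B0033 provided that the signal holds at the early-sample concentration, and calibrate the growth-curve samples with that version.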